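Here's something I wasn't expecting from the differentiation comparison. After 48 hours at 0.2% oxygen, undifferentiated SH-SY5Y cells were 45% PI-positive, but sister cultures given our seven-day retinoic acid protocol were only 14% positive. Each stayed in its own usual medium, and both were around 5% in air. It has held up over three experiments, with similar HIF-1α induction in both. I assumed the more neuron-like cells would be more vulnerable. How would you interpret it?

My first suspect is the medium. Retinoic acid protocols usually reduce serum and slow proliferation, and serum withdrawal can protect hypoxic neuroblastoma cells, probably by saving ATP otherwise spent on protein synthesis. Some other cell types respond the opposite way, so test yours. Your undifferentiated cultures may also simply exhaust their glucose and acidify sooner. Protection by retinoic acid itself is also plausible, since it raises Bcl-2 and survival signalling in SH-SY5Y. Similar HIF-1α shows that both sensed hypoxia, but doesn't separate these explanations.

1. Repeat with matched cell numbers at exposure, switching both into equal volumes of identical fresh medium, with corresponding air controls. Run each with full serum and at your differentiation serum level.
2. Measure final glucose and pH, and include floating cells in your PI counts.
3. If glucose still runs low, reduce density or supplement it.

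If the gap closes, culture conditions explain it. If it persists, try a 24-hour retinoic acid pretreatment in full serum to help distinguish direct survival signalling from differentiation.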